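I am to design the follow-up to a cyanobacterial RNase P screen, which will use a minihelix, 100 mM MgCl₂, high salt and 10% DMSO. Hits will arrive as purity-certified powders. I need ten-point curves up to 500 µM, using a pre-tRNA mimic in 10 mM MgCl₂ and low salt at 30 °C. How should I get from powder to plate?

Impure hits are the usual fear, but the certificates cover that. What I notice is that whatever dissolves them will far outnumber everything it delivers, and at such excess a weak side effect can dominate. Microscopists see this with concentrated iohexol, which makes tissue transparent but also, for unknown reasons, dims some dyes.

My equivalent would be DMSO. Habitual 10 mM stocks would put 5% in every matched well, perhaps leaving too little cleavage to fit a curve. One bacterial RNase P accepts 30% with a minihelix in high magnesium and salt, yet only about 2% in conditions like my follow-up. Mine may differ, so I will measure before dissolving anything.

I will compare initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO in the exact follow-up mixture. If 1% is harmless, 50 mM stocks will do, provided that they dissolve. Otherwise I will try the powders in PEG 200, at up to 10% final, after checking solubility and repeating the titration with PEG.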